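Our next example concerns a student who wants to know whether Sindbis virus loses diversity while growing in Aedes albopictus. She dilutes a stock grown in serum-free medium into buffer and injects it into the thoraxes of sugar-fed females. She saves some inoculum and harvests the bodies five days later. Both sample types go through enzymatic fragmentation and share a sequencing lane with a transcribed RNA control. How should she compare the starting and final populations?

You may remember that an input sample can mislead us when it is an artificial bloodmeal. Viral RNA that has sat in blood can show extra, rare G>U calls, probably through guanine oxidation, and the starting population then looks more diverse than it was. But look at what she saved. Her virus went from serum-free medium into buffer and then into a needle. It never met blood, so that concern does not apply. The inoculum is the right baseline, and she can run the ordinary analysis.

First, she trims adapters and poor bases and aligns every library to the same reference. She keeps positions that are well covered in all samples, so that she compares the same stretch of genome throughout.

Second, she subsamples to matched depth, because deeper sequencing finds more rare variants. She also confirms that each library began with enough viral RNA to support the frequencies she hopes to measure.

Third, she estimates background error from the transcribed RNA control and chooses a calling threshold above it. She calls variants in each sample separately, with the same threshold and the usual quality and strand filters. G>U calls stay in on the same terms as any other change.

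Fourth, she calculates diversity at each site as one minus the sum of the squared allele frequencies. She averages over all retained positions, including those with no variation, to get one value per sample.

Finally, she compares the bodies with the inoculum, treating each mosquito as a biological replicate, and reports the difference with a confidence interval. If the bodies are consistently lower, she can conclude that diversity fell after injection. Her conclusion covers that route only, since the needle bypasses the midgut barrier.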